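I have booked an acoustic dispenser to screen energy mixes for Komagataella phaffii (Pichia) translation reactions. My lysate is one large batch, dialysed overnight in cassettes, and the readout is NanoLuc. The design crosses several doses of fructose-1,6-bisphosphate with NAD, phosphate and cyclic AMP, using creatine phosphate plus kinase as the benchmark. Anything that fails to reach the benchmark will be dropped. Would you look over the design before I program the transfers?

Your design leaves out the factor most likely to change the winner, which is whether the lysate was dialysed. Dialysis probably washes out small molecules that glycolysis requires, penalising fructose-1,6-bisphosphate (FBP) in every well while sparing your self-contained benchmark. Your three additives do not seem to make good the loss from desalting. Without that step, FBP can deliver about twice the benchmark yield, although this rests on little evidence and needs checking in your hands.

Prepare another batch and dialyse only some of it. On the first plate, cross both lysates with both sources at 20 mM and 35% lysate, including template-free wells.

On the second, use undialysed lysate for all eight on-or-off combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, in triplicate. Discard unhelpful additives, and be prepared for NAD to reduce the signal.

Then run a central composite design over FBP, magnesium, buffer, nucleotides and potassium, optimising the benchmark separately. Check lack of fit and predicted R², and drop FBP only if it still trails in independently made lysates.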